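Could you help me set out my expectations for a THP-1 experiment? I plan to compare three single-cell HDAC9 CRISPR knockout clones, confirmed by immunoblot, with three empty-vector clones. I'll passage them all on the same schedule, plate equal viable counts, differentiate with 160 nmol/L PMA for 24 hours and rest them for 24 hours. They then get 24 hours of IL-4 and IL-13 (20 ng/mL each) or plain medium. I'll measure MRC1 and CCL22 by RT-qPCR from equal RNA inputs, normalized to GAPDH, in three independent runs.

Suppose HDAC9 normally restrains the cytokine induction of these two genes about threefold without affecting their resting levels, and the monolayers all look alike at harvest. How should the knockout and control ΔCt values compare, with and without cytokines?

Each twofold change in transcript moves Ct by about one cycle at near-ideal efficiency, so a threefold effect corresponds to about 1.6 cycles. What matters is whether anything in the procedure could mimic or compress that gap.

Abnormal growth or survival of the knockouts could change density or maturation and shift both markers indirectly. However, equal viable counts are plated, and PMA largely arrests division within a day or so, leaving little time for growth differences to compound. Equal RNA inputs and GAPDH normalization remove the direct effect of cell number. A residual density difference of perhaps 20% is unlikely to produce a threefold change confined to stimulated wells, and loss severe enough to do so should be visible in the monolayers.

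Cytokine exhaustion is also unlikely. At 20 ng/mL, each cytokine is roughly 1.5 nmol/L, or about two million molecules per cell at an assumed half-million cells per mL. A few thousand receptors turning over hourly would consume roughly a hundred thousand in a day. Receptor occupancy may be near maximal, but that would not hide a restraint acting downstream on transcription.

Resting MRC1 can be scarce in THP-1 cells. If its Ct approaches 35, sampling noise will blur the baseline and the calculated fold induction, although the comparison between stimulated wells will remain usable.

With ΔCt defined as target minus GAPDH, knockout and control values should therefore be about equal in plain medium. Cytokines should lower ΔCt in both groups, with the knockouts ending about 1.6 cycles below the controls for each gene. For illustration, a control falling from 12 to 7 would be matched by a knockout falling from 12 to about 5.4. Individual clones will scatter around these means, and the effect should appear as a genotype-by-cytokine interaction, with clone as the biological unit.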